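Dear colleague,

A tiny step in a warm polymer film flattens faster when the film can slide on its support. Fit its profile with sliding fixed at zero, and the viscosity comes out too low, although the curve matches nicely. Whatever a model forbids gets charged to something it may adjust. Keep that in mind for your project.

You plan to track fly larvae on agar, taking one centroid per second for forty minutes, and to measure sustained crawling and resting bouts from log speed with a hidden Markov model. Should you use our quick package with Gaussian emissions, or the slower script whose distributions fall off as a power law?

Gaussians all but forbid extreme frames, as the film model forbids sliding, and your state sequence is as adjustable as its viscosity. In worms, single outliers force switches even after a log-like transform. I suspect your larval bouts would also come out too short.

Take the second script. You have no slip length to calibrate, so instead choose a tolerant shape: Student's t with five degrees of freedom. Share one covariance between states and fix switching at 1/86,400 per frame until convergence, then run one unconstrained pass. Include acceleration and a reversal flag, which serve better than turning angle in worms. Finally, compare both fits against video. If I am right, the Gaussian's extra switches should fall on isolated odd frames.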